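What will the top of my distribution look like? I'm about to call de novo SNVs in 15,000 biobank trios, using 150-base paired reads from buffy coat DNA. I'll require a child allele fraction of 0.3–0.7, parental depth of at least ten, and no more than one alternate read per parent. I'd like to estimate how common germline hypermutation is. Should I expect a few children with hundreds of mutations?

Best answer. Notice that your parental filters ask for enough data and no sign of the variant. Tests like that can't distinguish "never had it" from "lost it in the material sampled", provided that something else remains to supply the data.

Buffy coat is blood cells, and sometimes most of them descend from one cell with a deletion. The intact homologue satisfies your depth threshold, the deleted one contributes almost nothing, and a child who inherited it gets a long list of false de novos. Expect most children near 60–70, with a small tail mixing this artifact and real hypermutation. Counting the whole tail could substantially overestimate prevalence.

Parental blood deletions are a common source of extreme counts, so sort the tail before interpreting it. Real cases tend to reach the low hundreds and artifacts can exceed a thousand, but too few are known to set a cutoff. Use position instead: hypermutation scatters over the genome, while the artifact fills one region of one chromosome. In each cluster, look for a parent with a depressed heterozygous-to-homozygous ratio, and retrieve your rejected calls, where that parent's residual alternate reads may show up. Drop those trios and refit your age model before counting outliers.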